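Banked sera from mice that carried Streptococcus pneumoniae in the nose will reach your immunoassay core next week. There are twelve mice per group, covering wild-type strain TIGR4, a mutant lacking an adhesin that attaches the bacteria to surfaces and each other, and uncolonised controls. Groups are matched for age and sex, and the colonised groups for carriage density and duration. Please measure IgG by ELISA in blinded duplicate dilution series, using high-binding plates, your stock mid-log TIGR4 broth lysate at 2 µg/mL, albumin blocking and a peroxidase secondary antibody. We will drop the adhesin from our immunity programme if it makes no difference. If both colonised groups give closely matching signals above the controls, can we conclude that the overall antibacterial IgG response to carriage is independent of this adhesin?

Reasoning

Matching signals would show that both groups have similar amounts of IgG binding to whatever is on the plate, so it matters how well our lysate represents what the mice encountered. It comes from bacteria dividing rapidly in rich broth. Over days in the nose, pneumococci attach, aggregate and adjust to cooler, nutrient-poor conditions, changing which proteins they make. Antigens abundant in that biofilm-like state can be scarce in mid-log cultures.

Your mutation bears directly on that change. Without an adhesin that holds bacteria to surfaces and each other, the mutant could persist in equal numbers while living in a different state. Wild-type carriers might then make IgG against both shared and biofilm-associated antigens, while mutant carriers respond mainly to the shared ones. Our plate would display mostly the shared set, and the curves could overlap despite a real difference. Matching density and duration removes a difference in bacterial dose but leaves this possibility open. Antibodies to the adhesin itself could also be missed, since it is a small fraction of the lysate.

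The other concerns are smaller. Saturation could make unequal sera look alike, but the dilution series would separate them further down the curve. Background binding is covered by your uncolonised controls. Twelve mice per group gives a 95% interval on the difference of about 0.85 standard deviations either way, enough to argue against a large effect on the antigens measured, though not a subtle one.

So no, a match would support only a similar IgG response to broth-grown TIGR4 antigens. I am confident of that limit, although whether a hidden difference exists is uncertain, and you risk discarding a relevant adhesin. Before deciding its place in the programme, let us run the same sera against biofilm-grown TIGR4 lysate alongside the stock, at equal protein concentration, and against purified adhesin. Agreement between the groups there too would give you much firmer grounds for dropping it.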